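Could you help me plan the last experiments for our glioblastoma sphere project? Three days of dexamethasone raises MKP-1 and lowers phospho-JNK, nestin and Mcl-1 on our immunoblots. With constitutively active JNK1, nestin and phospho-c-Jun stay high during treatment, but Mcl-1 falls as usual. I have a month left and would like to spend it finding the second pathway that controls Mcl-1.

Spend that month on the other JNKs first. They remain inhibited in your rescue, and one may maintain Mcl-1 while JNK1 maintains nestin. Phospho-c-Jun cannot tell you, because the isoforms share that substrate.

Silence each expressed isoform individually, verify that the others persist, and blot both proteins together. Combine knockdowns if single ones do nothing. Separately, silence MKP-1 during dexamethasone treatment. Protection of Mcl-1 would place it below this phosphatase, which also targets ERK and p38. If Mcl-1 tracks another JNK, test rescue with that isoform. Leave JNK involvement open until then.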